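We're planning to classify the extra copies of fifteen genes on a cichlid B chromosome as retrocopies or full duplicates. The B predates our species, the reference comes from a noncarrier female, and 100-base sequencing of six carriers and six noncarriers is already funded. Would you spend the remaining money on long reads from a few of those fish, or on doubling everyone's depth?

Best answer: Ask whether your measurement can see every version of the thing you might declare missing. If recognition fails, repeating it just makes a false negative look convincing. Universal influenza primers can miss pig lineages even in virus-rich swabs, probably because they match poorly, so having plenty of target is no protection.

An old B's introns can be just as foreign to your aligner. Their short reads fail to map while conserved exonic reads pile up, and doubling depth reproduces that pattern more neatly. You would overcall retrocopies. Sharp exon boundaries won't help, because conservation can change abruptly at splice sites.

Buy the long reads, covering at least two carriers and a noncarrier, because exon-only excess is compatible with complete genes. Use a genomic aligner first, where full duplicates show raised coverage throughout and many more intronic variants. Standard NGM-LR or BLASR settings can miss real retrocopies, so follow with a separate splice-aware GMAP pass, including clipped and unmapped reads. Call retrocopies where reads run straight from exon to exon.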